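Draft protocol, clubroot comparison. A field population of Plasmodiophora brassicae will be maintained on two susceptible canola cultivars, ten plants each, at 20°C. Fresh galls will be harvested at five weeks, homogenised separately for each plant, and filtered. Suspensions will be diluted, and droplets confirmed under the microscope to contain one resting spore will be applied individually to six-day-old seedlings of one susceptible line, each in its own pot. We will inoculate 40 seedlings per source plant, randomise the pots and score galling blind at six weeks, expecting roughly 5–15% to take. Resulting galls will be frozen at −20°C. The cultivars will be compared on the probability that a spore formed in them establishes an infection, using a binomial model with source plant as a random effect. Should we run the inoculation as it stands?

My readout is a gall, so I need to know whether anything other than the applied spore could produce one, or whether a real infection could go unseen. Extra spores in a droplet would inflate the rate, but each droplet is checked, which also removes differences in spore yield between cultivars. Starch grains or debris could be mistaken for spores, though a practised observer can distinguish them, and I see no reason to expect cultivar-specific errors.

Could the spores differ in maturity at five weeks? They could, but that would be part of the effect of forming in that cultivar, as would any selection among genotypes in the field population. It limits what I can say about mechanism without invalidating the comparison. Freezing cannot affect the result, because the inoculum is fresh and only scored galls are frozen. Resistance should not hide infections in a single susceptible recipient line, and six weeks is a normal interval for galls to show.

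Stray spores from potting mix or splash would give identical galls. Separate pots limit spread, and randomisation with blind scoring keeps it from favouring either cultivar. Still, at such low take rates a small background would dilute a difference, and it is cheap to measure.

Is there enough information? With 400 seedlings per cultivar, I expect 20 to 60 galled plants in each. Near a 10% take, the standard error of the difference is about two percentage points before variation among source plants, which the random effect properly includes. That could reveal something like a doubling, although subtle differences would remain unresolved.

I am fairly confident the design answers the question, and I would run the inoculation as planned, simply scattering about 40 seedlings given spore-free droplets among the pots.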